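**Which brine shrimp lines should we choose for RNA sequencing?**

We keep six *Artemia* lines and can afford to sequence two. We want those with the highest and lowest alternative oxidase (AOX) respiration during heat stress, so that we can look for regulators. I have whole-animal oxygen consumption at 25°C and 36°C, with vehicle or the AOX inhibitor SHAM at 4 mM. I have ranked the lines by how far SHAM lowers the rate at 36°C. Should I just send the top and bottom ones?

**Accepted answer**

Rebuild the ranking before paying for libraries. SHAM can stimulate oxygen use as well as inhibit it. At millimolar doses, unstressed animals may respire two to three times faster with SHAM or cyanide alone, while stressed animals may show no change or a decline. Your bottom line could have plenty of AOX, with its inhibition masked by stimulation. Published findings are inconsistent, so inspect your 25°C data for increases.

Find the lowest SHAM dose that maximally reduces respiration under KCN. Then test every line at both temperatures with vehicle, SHAM, KCN and the combination. Allow roughly ten animals per group, with treatment blanks and identical solvent, pH and timing.

Rank on **rate(KCN) − rate(KCN + SHAM)**, estimated from a model that lets drug effects vary by line and temperature and adjusts for mass and run date. Sequence the extremes only if they differ convincingly.

Your candidate genes will then be associated with apparent AOX capacity. That trait still depends on SHAM being selective, so confirm the chosen pair with another AOX inhibitor. Ranking by actual flux would take oxygen isotope discrimination.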